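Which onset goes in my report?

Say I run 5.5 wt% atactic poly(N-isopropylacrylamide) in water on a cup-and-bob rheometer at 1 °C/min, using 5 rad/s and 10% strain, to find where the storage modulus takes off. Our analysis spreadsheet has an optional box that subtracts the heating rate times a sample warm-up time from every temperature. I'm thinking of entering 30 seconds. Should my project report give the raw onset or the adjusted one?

Give the raw onset from a ramp at 0.2 °C/min. With that solution and fixture, heating at 1–2 °C/min already yields a lower recorded onset than slow heating does. Your spreadsheet would add another half degree to the gap.

Different labs get different results here, so test your own rheometer with two runs at 0.2 and two at 1 °C/min, each on previously unheated solution. The faster rate is fine if the difference falls within run-to-run scatter. If it doesn't, go slower until the onset no longer changes. Leave the box empty.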